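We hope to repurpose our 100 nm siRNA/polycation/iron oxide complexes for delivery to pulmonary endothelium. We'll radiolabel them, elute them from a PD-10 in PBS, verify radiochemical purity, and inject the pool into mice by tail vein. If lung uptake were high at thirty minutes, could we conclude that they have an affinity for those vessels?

Consider what happens between sizing and injection: a charge-bound assembly goes through a cleanup. Such handling can join particles together without releasing any label, so a purity test still passes.

For your complexes, PD-10 desalting into PBS can produce micron-scale aggregates, with resin contact and diminished repulsion the likely reasons. Mechanical trapping of these in lung capillaries would look like affinity, so that conclusion wouldn't be justified.

Send the pooled fractions through a sterile 0.22 µm PVDF filter, which typically returns about 80% of the particles. In a practice run with nonradioactive metal, confirm one size population and a polydispersity index below about 0.3. Lung uptake that persists could then no longer be blamed on clumps in the syringe. For the animals, measure the filtrate's particle concentration and activity per milliliter, and base both dose and percentage uptake on those.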